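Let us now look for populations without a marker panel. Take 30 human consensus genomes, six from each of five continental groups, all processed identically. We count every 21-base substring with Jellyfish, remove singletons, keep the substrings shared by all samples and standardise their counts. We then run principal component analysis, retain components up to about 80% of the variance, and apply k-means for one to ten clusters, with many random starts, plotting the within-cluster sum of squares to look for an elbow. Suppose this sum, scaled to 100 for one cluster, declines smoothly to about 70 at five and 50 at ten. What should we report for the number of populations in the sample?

An elbow appears when differences between groups are large relative to the scatter within them. Human genomes do not generally meet that condition, since only roughly 10–15% of genetic variation lies between continental groups. Retaining 80% of the variance from 30 genomes probably keeps well over a dozen components, most describing individual differences. Groups can be cleanly separated on the first few axes while the remaining axes dominate the sum of squares.

The size of this effect can be estimated. Even an arbitrary division of 30 points into five groups removes, on average, 4/29 of the sum, or about 14%. Adding a realistic continental signal and allowing for the discarded components gives a rough expected reduction of 30%, much like that observed. Further clusters then keep lowering the sum by splitting off individuals. The decline here averages 7.5 units per added cluster up to five and 4 thereafter, and unequal distances between groups would readily smooth that transition. The curve is thus compatible with five real groups, but does not establish them.

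The filtering may weaken the signal further. Removing singletons and keeping only shared substrings leaves mostly repeats and discards many informative variants. Repeat counts still carry ancestry, however, and the elbow would be weak even with good markers, so this is probably secondary.

The report should say that this analysis does not determine the number of populations. The missing elbow is not evidence for a single population, and neither five nor ten can be read from the curve. The next step is to identify the leading components that exceed a suitable null, cluster on those, and check whether memberships persist across separate sets of chromosomes. Comparison with the five sampling labels and a SNP-based analysis will probably reveal continental structure, although related groups may merge.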